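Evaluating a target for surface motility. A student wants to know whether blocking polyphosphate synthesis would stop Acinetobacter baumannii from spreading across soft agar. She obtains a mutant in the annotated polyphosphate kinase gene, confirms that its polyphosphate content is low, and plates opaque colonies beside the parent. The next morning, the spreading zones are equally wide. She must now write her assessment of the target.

One knockout cannot dismiss an enzyme family, because the copy making most of the product need not control the behavior. In this species, PPK1B loss lowers polyphosphate and spares motility, while PPK1A loss does the reverse. Search the genome by protein similarity, identify the disrupted copy, and measure spreading for a mutant of every paralog, including those with normal polyphosphate. Complement any defect, and combine mutations if none appears. Laboratories disagree on how widely this division holds, so verify it in your own strain before rejecting the target.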